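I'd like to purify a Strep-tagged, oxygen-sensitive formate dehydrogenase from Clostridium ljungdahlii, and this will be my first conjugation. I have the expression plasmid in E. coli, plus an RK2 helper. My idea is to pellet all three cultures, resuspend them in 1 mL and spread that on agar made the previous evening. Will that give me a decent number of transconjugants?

You will get more from those same cells by changing two things. Make your rich, antibiotic-free agar roughly a fortnight ahead, so that it is well dried, and let it become anaerobic before use. Then keep the cell mixture thick and put only about 100 µL on each plate.

In this mating, last night's agar and a full millilitre each cut the yield, so fixing just one leaves colonies behind. Better cell contact on a dry surface is the probable explanation. Start with the plates, and grow your cultures when those are nearly ready.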